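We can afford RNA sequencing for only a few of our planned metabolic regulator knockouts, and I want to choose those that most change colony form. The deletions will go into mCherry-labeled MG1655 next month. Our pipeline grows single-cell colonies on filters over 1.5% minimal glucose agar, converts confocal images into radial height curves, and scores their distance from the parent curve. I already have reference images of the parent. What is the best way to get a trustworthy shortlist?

Construct the whole panel in a flagellin-free ΔfliC background, and replace your reference images with that parent. The agar concentration does not stop E. coli from moving on the filter above it. Such movement distorts colonies unpredictably, so an ordinary mutant can score highly by chance while a real curvature change disappears into the control's scatter. You would then sequence the wrong strains.

Before building the panel, view day-old colonies with and without fliC. Look for circular borders, similar heights in every direction, and agreement between independent cultures. This is worth doing because the supporting evidence is qualitative and limited to one K-12 background and growth setup. Retain the phase-variable adhesins, since the flagellin deletion gives consistent colonies without disturbing them.

Then image all strains at the same age on equal volumes of agar. Score surface slope alongside height and diameter, and shortlist mutants whose differences recur across replicates and exceed the parent's own variation. Use the ΔfliC parent as the sequencing control too. Effects that act through flagella will need a separate assay.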